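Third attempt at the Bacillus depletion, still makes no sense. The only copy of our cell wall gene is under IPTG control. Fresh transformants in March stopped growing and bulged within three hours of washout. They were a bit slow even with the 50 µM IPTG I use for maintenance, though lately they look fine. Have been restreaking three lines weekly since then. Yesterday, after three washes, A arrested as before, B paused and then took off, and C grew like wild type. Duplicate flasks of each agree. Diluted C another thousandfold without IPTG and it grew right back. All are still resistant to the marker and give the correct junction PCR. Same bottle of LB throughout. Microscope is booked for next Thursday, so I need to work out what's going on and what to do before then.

I've most likely selected suppressors by restreaking. The early slowness suggests 50 µM IPTG was limiting, so anything raising expression could take over. C probably has a lacI or operator mutation, or less likely a bypass, B is probably mixed, and A is still dependent. Marker and junction PCR would miss all this, and C's regrowth rules out carryover.

1. Today I'll freeze all three and streak the March stock, if there is one. Otherwise I'll retransform, keeping A as the fallback.
2. I'll compare 0.1, 0.25, 0.5 and 1 mM IPTG and maintain on the lowest giving wild-type growth and shape, using 1 mM meanwhile.
3. I'll spot dilutions of old and fresh lines with and without IPTG. Equal counts mean escapers have taken over, while a smaller subpopulation in B would confirm a mixture.
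4. I'll freeze aliquots of three tightly dependent clones immediately and start every experiment from those.
5. By Tuesday I'll rehearse the washout with an induced control, sampling every 30 minutes. More IPTG may delay bulging, so the final preculture alone can drop to 50 µM if needed.

Sequencing C's promoter and lacI can wait, with whole-genome sequencing if both are clean. On Thursday I'll image two validated clones, staggering washouts to catch early and late depletion within the booking.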